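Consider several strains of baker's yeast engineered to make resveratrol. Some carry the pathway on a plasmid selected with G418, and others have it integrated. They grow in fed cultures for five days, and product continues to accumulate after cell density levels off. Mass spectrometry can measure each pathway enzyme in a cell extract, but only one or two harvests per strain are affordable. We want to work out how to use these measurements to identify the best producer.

Let X(t) be the soluble cell protein per liter, E(t) the pathway's share of that protein, and k(t) the production rate per unit of pathway protein. Ignoring product loss and volume changes, we have:

Final titer = ∫ k(t) E(t) X(t) dt.

Early in growth X is small, so that period contributes little. When production continues at high density, late values of E carry much of the weight.

Now write E(late) = R × E(early), where R is retention. An exponential sample is a safe guide to late abundance only if the strains have similar R. They need not, because G418 selects for resistance, and pathway expression can fall in resistant cultures. If two strains start level and only one halves its share, an early tie conceals a twofold gap. Avoiding late changes would therefore discard useful information. The procedure follows from this.

1. Measure density, pH and product in a pilot to find each strain's final plateau in the intended vessel.
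2. Place a single harvest at entry into stationary phase, before density falls. Maintain the feed so that accidental starvation does not set the time. If a second harvest is affordable, add early exponential phase.
3. Match pH regime and, where resistance permits, antibiotic exposure, since either can distort the comparison.
4. Collect 15–50 mL from triplicate cultures, taking more from thinner ones. Chill, spin at 4,000 × g for 10 minutes at 4 °C, and freeze at −80 °C. Save supernatant for product analysis.
5. Determine each enzyme against peptide standards in ng per µg of soluble protein. Inspect each expression cassette as well as the total. Include a native metabolic enzyme as a benchmark, allowing that it may change.
6. Rank by late abundance. With both harvests, calculate R, for which values clearly below one indicate fading. Test weak expressers for plasmid loss or deletions.

Experimental support is slight and comes from clostridia, and k may also differ between strains. Check final titers and follow them if they disagree. If a plasmid pathway is later integrated for production, repeat the comparison.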